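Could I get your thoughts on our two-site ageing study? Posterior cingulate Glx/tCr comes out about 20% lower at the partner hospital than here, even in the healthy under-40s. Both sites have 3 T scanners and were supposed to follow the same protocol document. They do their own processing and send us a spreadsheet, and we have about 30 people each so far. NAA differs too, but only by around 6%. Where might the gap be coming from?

My bet is processing, since Glx is far more sensitive to fitting choices than NAA. In order, I'd suspect:

- They use a different basis set, baseline or macromolecule model, or report glutamate alone as Glx. One shared pipeline fixes this.
- Their echo time, TR or sequence differs. Check the file headers, and use a basis set matched to each acquisition.
- Their shim or voxel placement differs. Compare linewidths and grey matter fractions, and share placement screenshots.

Ask for raw data and water references from five young participants and process them yourself. If the gap closes, reprocess everyone centrally. If it stays, scan three to five volunteers at both sites.

Keep site in your model either way, and recruit similar ages at each so that site can't masquerade as ageing.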